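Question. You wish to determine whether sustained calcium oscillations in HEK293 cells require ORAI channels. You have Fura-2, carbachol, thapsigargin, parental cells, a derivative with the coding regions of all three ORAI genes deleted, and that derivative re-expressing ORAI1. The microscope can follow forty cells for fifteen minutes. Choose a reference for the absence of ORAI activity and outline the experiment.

Model answer. The argument will rest on one condition representing zero. Such conditions mislead when an activity is only restrained and the readout responds to what escapes. Thus fly neurons supposedly silenced by the repressor GAL80 can stay labelled, and their branches get assigned to other cells. Likewise, ORAI pore mutants can flatten calcium add-back after thapsigargin yet allow oscillations, probably through a trace of conduction.

For that to happen, however, channels must exist. This derivative has no genes from which to make them, so it can serve directly as the reference.

Load all three lines with Fura-2 and record in 2 mM calcium with about 10 µM carbachol. Report oscillating, plateau and nonresponding fractions per coverslip, with frequency among oscillators. Expect a few spikes at most from the deletion line, and attribute the loss to ORAI if re-expression restores sustained responses.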